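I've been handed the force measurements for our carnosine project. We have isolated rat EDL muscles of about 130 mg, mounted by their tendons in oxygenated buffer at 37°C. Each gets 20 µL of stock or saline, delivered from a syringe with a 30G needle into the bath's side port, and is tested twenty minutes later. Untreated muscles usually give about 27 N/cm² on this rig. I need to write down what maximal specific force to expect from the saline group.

I'll use our usual 27 N/cm² as the prediction, with no discount. I would cut it by about 30% if I were running that needle lengthwise through the muscle twice, because the passes themselves lower tetanic force, even without fluid. Here the needle only enters the side port, so no fibers are punctured. There is no reason to add a needle-only group. I'll compare carnosine with saline at matched times, and if the saline muscles come out weak, I'll check dissection, oxygenation and optimal length as usual.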